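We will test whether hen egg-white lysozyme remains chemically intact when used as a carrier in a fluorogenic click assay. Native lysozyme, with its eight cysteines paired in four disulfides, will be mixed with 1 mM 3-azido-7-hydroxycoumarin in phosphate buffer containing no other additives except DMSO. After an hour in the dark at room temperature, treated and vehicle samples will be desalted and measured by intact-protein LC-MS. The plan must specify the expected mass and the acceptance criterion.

Millimolar aryl azides can modify a reactive free thiol, giving a sulfenamide (azide mass minus 28.01 Da) and a sulfur-loss peak at −32.06 Da. Here every cysteine is in a disulfide and no reductant is present, so that reaction has no starting point. We will therefore use the standard comparison, expecting unchanged lysozyme at about 14,305 Da. Both spectra will be deconvoluted with identical settings. The carrier will pass if its mass matches the vehicle sample within instrument tolerance and no new protein peaks rise above the noise.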